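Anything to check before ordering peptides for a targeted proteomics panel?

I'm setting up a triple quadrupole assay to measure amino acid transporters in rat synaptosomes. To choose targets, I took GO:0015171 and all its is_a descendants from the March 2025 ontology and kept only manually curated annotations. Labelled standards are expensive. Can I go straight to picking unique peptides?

Best answer: Audit the terms behind your targets first, or you may buy standards for glutamate receptors. The 2025-03-16 ontology files GO:0004970, the glutamate-gated ion channels, under your root. Those proteins bind glutamate but conduct inorganic ions, and synaptosomes are rich in them. Manual curation won't screen them out, since their annotations are correct. The mistake lies in the relationship between terms.

Make a sheet showing each term, its definition and the proteins annotated directly to it. For every populated row, ask, "Does this mean an amino acid moves across a membrane?" If it doesn't, walk up the hierarchy to find where the meaning breaks, and strike out the misplaced term and everything below it.

Now regenerate the targets from direct annotations to the remaining terms. An export that already includes inherited terms could bring the receptors straight back. Keep anything that also has a valid transporter annotation.

Finally, sort by family. The Gria, Grik and Grin products should be absent, while GLAST and GLT-1 should remain. Then pick your peptides.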